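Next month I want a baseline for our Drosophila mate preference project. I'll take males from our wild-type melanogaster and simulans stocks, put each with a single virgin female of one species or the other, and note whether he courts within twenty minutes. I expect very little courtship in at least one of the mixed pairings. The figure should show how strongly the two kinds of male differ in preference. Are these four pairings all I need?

A near-zero score would worry me if I were screening hybrids carrying single pieces of the melanogaster X. Those males can shift in preference yet still reject melanogaster females, so F1 females may be needed to expose the change.

My males are the parent species themselves, and pure-species females are enough to measure their difference. Rejection of the other species is part of the very thing I'm measuring. I'll run the four pairings on the same days, calculate each species' fraction courting each target, and compare the two preferences as planned.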